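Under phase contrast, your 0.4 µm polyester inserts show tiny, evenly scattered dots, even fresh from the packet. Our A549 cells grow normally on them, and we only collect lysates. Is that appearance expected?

Yes, that is expected. The dots are almost certainly the membrane's pores, which scatter light and show up under phase contrast even though they are only 0.4 µm across. Their even distribution and presence in unused inserts both fit, and they won't affect your lysates, so you can carry on as you are.

If they make confluence hard to judge, focus slightly above the membrane and compare with a cell-free insert in medium.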